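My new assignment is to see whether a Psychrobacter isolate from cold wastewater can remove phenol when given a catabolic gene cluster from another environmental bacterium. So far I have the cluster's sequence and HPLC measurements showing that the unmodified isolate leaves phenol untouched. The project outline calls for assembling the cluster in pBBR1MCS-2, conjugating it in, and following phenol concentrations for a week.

Transconjugant colonies require plasmid maintenance as well as delivery, and pBBR1MCS-2 can fail to replicate in Psychrobacter. Better mating would not cure that. I will therefore begin with a shuttle bearing a native Psychrobacter replication module. Since the plain vector works for some laboratories and not others, I will try both empty in my isolate and compare transconjugants per recipient. Assembly of the cluster can wait until I have recovered intact vector and checked how many colonies remain resistant after a week without selection.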